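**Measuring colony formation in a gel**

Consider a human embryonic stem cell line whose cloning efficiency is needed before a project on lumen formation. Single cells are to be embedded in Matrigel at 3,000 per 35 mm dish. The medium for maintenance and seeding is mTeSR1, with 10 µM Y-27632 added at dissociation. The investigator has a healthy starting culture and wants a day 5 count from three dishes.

Begin by reading the medium's formulation. Isolated pluripotent cells scattered through Matrigel can die despite ROCK inhibition when the medium lacks albumin, as Essential 8 does. In that setting, seeding with 1% serum albumin as well as Y-27632 brings survival near that obtained with CloneR. These cells, however, are in mTeSR1, which already contains albumin. There is no omission to correct, and the assay can proceed as planned.

1. Thaw Matrigel on ice, and prepare complete mTeSR1 with 10 µM Y-27632. This takes 10 µL of a 10 mM stock per 10 mL.
2. Dissociate the culture, confirm under the microscope that the cells are single, and count the viable ones.
3. For each dish, suspend 3,000 cells in 100 µL of medium and combine with 100 µL of cold Matrigel.
4. Dispense the mixture and allow 30–60 minutes at 37°C for gelation. Overlay with 3 mL of the prepared medium.
5. Feed on the laboratory's normal schedule, keeping the duration of Y-27632 exposure identical among dishes.
6. On day 5, count colonies through the full depth of the gel. Percentage cloning efficiency is 100 × colonies / 3,000. Report the mean and spread of the three dishes.
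7. Confirm identity by staining. Pluripotent rosettes should consist of one cell layer around an Ezrin-lined lumen, with OCT4, SOX2 and NANOG present and TBXT absent.
8. In a parallel dish, embed a mixture of fluorescent and unlabelled cells. Mosaic colonies indicate aggregation, in which case the count cannot be treated as strictly clonal.

Record the medium alongside the result, since the efficiency applies to those conditions. Should the project later move to Essential 8, compare seeding with and without albumin at that point, because its benefit has not been consistent between laboratories.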